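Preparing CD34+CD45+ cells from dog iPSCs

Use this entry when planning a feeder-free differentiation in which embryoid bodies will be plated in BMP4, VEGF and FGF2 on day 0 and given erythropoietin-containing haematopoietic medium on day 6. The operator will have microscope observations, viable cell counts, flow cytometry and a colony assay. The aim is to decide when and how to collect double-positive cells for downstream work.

Harvest on day 7, roughly a day after the first round cells appear. The CD34+CD45+ population is concentrated in days 6–7 and is undetectable by day 9. Round cells increase through day 18 but become overwhelmingly erythroid, so waiting for them risks losing your product.

1. Plate extra wells if you need a large yield, because extra days will not supply it.

2. Make the day 6 switch to the medium for which this timing is known: canine SCF, human TPO and human FLT3L (50 ng/mL each), canine IL-3 and IL-6 (5 ng/mL each), and canine erythropoietin (3 U/mL). Spin down and return any floating cells to avoid discarding possible targets.

3. On day 7, dissociate the adherent layer and pool it with the suspension. Pooling is a starting approach, as the best fraction has yet to be settled.

4. Stain with canine-reactive CD34 and CD45 antibodies, a viability dye and isotype controls. Both markers are needed because CD45+ cells outlast the double-positive population. If purity matters, try sorting live double-positive cells, without assuming good recovery or potency.

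5. Test function in cytokine-containing methylcellulose with 50 ng/mL canine GM-CSF. Unsorted cells give mostly small erythroid colonies, plus occasional macrophage and mixed ones. Early collection has not been shown to raise colony numbers.

6. Verify the timing in your system, since it apparently derives from one efficient line and may not carry over to other lines, erythropoietin-free media, stromal co-culture or definitive protocols. Stain both fractions from replicate wells daily on days 5–9 and on your customary day, and calculate viable double-positive cells per well.

7. If all counts sit at background, troubleshoot staining and CD34 induction before choosing a date. Otherwise, keep your customary day if it equals the best within replicate scatter, and adopt the peak if it does not. Until you have those counts, use day 7.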